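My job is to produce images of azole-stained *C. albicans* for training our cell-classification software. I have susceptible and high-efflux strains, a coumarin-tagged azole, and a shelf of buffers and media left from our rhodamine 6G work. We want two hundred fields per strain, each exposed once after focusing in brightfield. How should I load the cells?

Bleaching is the obvious worry, but one exposure per field makes it minor. What matters more is that I'm switching probes, and it would be easy to inherit the old loading conditions. A cell state that fills with one molecule needn't fill with another, particularly a drug whose target matters most during growth.

Starving these cells as for rhodamine would leave both strains dark, probably because they aren't growing. The software would have no staining difference to learn.

The tagged azole distinguishes these strains in rich medium, and labels neither in PBS, even with glucose. I'll dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, and add 1 µM probe for two more. Long exposure can increase the drug's own uptake, probably by permeabilising membranes, so I'll stagger the cultures to give every slide the same loading time. Then I'll wash in PBS and check that the susceptible strain is labelled before collecting the set.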